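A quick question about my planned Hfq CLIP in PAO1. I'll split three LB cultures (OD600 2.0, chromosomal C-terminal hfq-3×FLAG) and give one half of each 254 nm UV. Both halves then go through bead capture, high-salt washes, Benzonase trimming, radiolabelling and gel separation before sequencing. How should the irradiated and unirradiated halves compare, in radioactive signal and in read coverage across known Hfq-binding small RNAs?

The irradiated halves should give a much stronger radioactive signal, running as a band or smear at and above tagged Hfq, and clear read peaks over known Hfq-binding small RNAs. The unirradiated halves should be faint, with much less coverage at those sites.

UV at 254 nm covalently joins RNA to protein it directly touches. Those fragments stay with Hfq through the high-salt washes and denaturing gel, and Benzonase trims them to short, protected pieces that you then label. Without UV, most RNA is washed off or separates from Hfq in the gel. I'd expect enrichment on RNAs such as CrcZ and PrrF1/2, concentrated at contact sites like A-rich stretches or U-rich terminator tails. Abundant RNAs will still leave some control reads, and amplification can make a sparse library look substantial, so compare normalized, local enrichment across the three pairs.

I did wonder whether the FLAG tag could compromise Hfq. To erase this contrast, though, it would have to largely abolish RNA binding. It sits at the end of the flexible C-terminal tail, outside the Sm core that carries the main binding surfaces, and chromosomal expression should keep the protein near its normal level. Any mild physiological effect is also shared by both halves, because they come from the same culture. I'd go ahead as planned and expect clear UV-dependent enrichment in all three replicates.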